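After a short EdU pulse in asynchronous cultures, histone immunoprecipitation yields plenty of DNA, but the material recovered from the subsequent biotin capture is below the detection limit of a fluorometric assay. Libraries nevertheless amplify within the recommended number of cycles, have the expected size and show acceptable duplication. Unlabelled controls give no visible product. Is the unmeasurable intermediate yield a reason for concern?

No, an unmeasurable yield is expected at this step. Only cells in S phase incorporate EdU, and each replicates just a few percent of its genome during a short pulse. Labelled DNA is therefore around a percent or so of the immunoprecipitated material, before losses in the click reaction and capture. It also stays tightly bound to streptavidin, so in protocols that amplify from the beads, the liquid contains almost nothing to measure.

The informative results are the ones you already have. Normal cycle numbers and acceptable duplication indicate that enough distinct molecules were recovered, while the blank unlabelled controls show that recovery depends on EdU.

I would proceed with the protocol unchanged, with a few routine habits:

1. Skip quantification after capture, since it only consumes sample. Measure the immunoprecipitated DNA and the final library instead.
2. Record the amount entering capture, the PCR cycle number and the library yield. If you want a closer measure of recovery, run qPCR with library primers on a small aliquot of the adapter-ligated, captured material.
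3. Keep including an unlabelled control, taken through the click reaction and amplified for the same number of cycles, particularly with new bead lots.
4. Judge complexity by unique mapped fragments at the final sequencing depth, because a shallow run understates the eventual duplication.

Concern would be justified if libraries began to need three or four extra cycles, duplication rose sharply at similar depth, or the unlabelled control gave a product of library size. For falling yield, make fresh ascorbate first, since it oxidises readily, and check EdU incorporation by flow cytometry. For rising background, run a water-only PCR to distinguish contamination from inadequate bead washing.

If a rarer mark eventually needs more material, increase the cell number or pool immunoprecipitations. Lengthening the pulse also raises yield, but sacrifices time resolution.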